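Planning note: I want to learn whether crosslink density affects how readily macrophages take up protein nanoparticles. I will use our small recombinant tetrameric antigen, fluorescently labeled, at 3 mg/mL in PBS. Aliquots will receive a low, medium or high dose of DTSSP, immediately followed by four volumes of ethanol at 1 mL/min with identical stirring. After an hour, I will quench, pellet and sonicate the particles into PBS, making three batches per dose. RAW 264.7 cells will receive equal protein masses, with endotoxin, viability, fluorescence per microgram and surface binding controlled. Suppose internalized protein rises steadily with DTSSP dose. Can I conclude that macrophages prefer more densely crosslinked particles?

Let's start with what a rising signal tells us. Endotoxin, viability, fluorescence per microgram and surface binding are controlled, so we can reasonably accept that more protein entered the cells. Three batches per dose also guard against a lucky preparation. To credit crosslink density, though, we need the particles to be otherwise comparable.

Now we follow the DTSSP. It goes in before the ethanol, so it is reacting while the particles form. Each lysine it acylates loses a positive charge, and wherever the other end hydrolyzes, we gain a carboxylate too. It can also join tetramers into larger precursors. Charge and precursor size influence nucleation and aggregation during desolvation, so identical stirring and ethanol flow do not give us identical particles. We could easily have a size series, and size affects both the uptake route and how quickly particles settle onto cells. Equal protein mass does not equalize particle number or delivered dose.

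The charge shift also matters after assembly. Macrophage scavenger receptors recognize many proteins made more anionic by lysine modification, so uptake could rise with DTSSP even if the extra reagent formed no extra bridges. Our surface-binding control separates attached from internalized protein, but cannot tell us why it was internalized.

Then we sonicate into PBS. Lightly crosslinked particles may partly redissolve, leaving the low-dose cells with more soluble antigen, which is generally taken up less efficiently. That would also produce the predicted trend.

We can therefore conclude that higher DTSSP doses yield preparations with greater uptake, but there is a serious risk that the apparent preference reflects size, charge or disassembly. To test density itself, we should crosslink aliquots of one preformed particle batch, using a monofunctional NHS ester to balance total lysine modification, and compare uptake only after confirming similar size, zeta potential and soluble fraction in culture medium.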